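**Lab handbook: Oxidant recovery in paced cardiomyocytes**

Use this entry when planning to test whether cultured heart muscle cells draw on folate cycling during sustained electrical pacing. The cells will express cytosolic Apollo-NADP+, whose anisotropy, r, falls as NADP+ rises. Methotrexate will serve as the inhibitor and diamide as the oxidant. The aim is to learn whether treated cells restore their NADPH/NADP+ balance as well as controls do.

A recovery trace has both a speed and a final level, and an inhibitor can change one alone. In embryonic zebrafish beta cells stressed for eight hours, methotrexate in the final hour lowers the plateau without detectably changing half-time. Giving it throughout removes the drop. The usual co-treatment with a half-time readout could therefore mislead in cardiomyocytes too, so begin by comparing schedules.

1. **Pace for eight hours.** Adaptation may need that long, so do not shorten the stress to shorten drug exposure.
2. **Run vehicle, final-hour methotrexate and continuous methotrexate side by side.** This is the essential comparison. Late addition tests cells that have already adapted, while continuous treatment shows what sustained exposure does. Start from the zebrafish dose of 50 µM, checking that your cells tolerate it.
3. **Stagger the dishes.** Each must reach imaging with the correct stress and drug intervals.
4. **Include controls.** Unpaced cells show whether an effect depends on stress, and an unresponsive sensor variant should stay flat. Final-hour UK5099 at 200 µM slows recovery in zebrafish and is a candidate positive control here.
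5. **Record for twenty minutes.** Take five minutes of baseline, five in diamide and ten of washout, so that the final level is captured. The embryo dose of diamide is 10 mM, so adjust it to a pulse your cultures can recover from.
6. **Fit each phase separately with a free endpoint.** Forcing a return to baseline would conceal a lowered plateau.
7. **Report both readouts.** Calculate r(20 min) − r(5 min) and the time to half of each sample's own recovery. A more negative shift means less complete recovery.
8. **Compare diamide drops and absolute baselines.** The drops should match in depth and speed, and subtraction hides resting differences.

If neither schedule lowers the plateau, confirm stress and drug delivery, then try the folate-cycle inhibitor LY345899. Adopt final-hour dosing for routine work once this comparison shows that it reveals a drop.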